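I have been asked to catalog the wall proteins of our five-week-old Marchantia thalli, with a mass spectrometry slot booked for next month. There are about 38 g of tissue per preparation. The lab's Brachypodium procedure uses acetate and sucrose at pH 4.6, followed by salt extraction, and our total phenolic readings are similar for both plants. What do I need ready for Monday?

I cannot take comfort from those readings, because Marchantia can turn nearly black in acidic buffer anyway. DTT alone will not stop that, probably because acid weakens it. I need TCEP, a reductant that stays active at low pH.

Before any thallus meets the blades, I will put 10 mM TCEP, 20 mM DTT and roughly 1% polyvinylpolypyrrolidone into the buffer and bring it back to pH 4.6. I cannot wait and see, since oxidized phenolics attach to proteins and gel filtration will not clear the color. Light brown is my target.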